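An aortic clip is used in pregnant rats to reduce the blood supply to the uterus. The customary size nearly stops downstream flow when placed, yet deficits measured days later are milder, probably because the circulation compensates. The later figure is a poor guide to the worst restriction.

Immunologists meet a similar difficulty in mixed blood cultures. Natural killer cells kept in low oxygen release fewer granules than controls on day three, but match them after a week, although their killing remains impaired. In each case, the apparent size of a disturbance depends on how long the observer waits.

**Worked case**

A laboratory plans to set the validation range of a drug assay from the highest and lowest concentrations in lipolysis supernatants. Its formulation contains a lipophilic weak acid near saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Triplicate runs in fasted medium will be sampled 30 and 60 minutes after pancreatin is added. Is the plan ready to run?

The plan leaves the period around the disturbance unobserved, and extremes that pass quickly will be absent from later samples. Adding pancreatin is equivalent to placing the clip, while the return of drug to the aqueous phase resembles the restored flow. The range would probably be too narrow, leaving future samples below its validated limit. The resemblance is only one of pattern, however, and this system changes in minutes instead of days.

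The schedule needs revising. Aqueous concentration in such a formulation can be greatest during dispersion and least just after digestion starts, when a transient dense oil and some precipitate take up the drug. Collect the upper sample immediately before enzyme addition and the lower about 5 minutes after it, stopping lipase at once. Because the timing rests on one acid and its salts, confirm it with a pilot at 2, 5, 10, 15, 30 and 60 minutes before fixing the limits.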